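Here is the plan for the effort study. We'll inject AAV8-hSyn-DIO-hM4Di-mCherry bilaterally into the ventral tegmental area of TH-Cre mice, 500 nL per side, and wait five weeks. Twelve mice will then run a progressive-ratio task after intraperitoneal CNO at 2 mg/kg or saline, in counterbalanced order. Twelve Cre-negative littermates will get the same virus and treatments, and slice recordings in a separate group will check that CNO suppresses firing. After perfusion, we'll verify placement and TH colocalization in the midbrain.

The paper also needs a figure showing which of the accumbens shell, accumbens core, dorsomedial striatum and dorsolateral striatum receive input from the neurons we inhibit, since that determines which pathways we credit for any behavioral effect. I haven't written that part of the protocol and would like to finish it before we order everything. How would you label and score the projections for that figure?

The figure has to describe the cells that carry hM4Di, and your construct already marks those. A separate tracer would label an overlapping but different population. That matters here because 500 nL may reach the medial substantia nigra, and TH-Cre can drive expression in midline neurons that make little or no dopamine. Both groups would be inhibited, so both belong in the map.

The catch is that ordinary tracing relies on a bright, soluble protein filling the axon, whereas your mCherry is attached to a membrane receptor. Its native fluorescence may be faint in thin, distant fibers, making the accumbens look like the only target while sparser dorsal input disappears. Would an antibody solve that? It would help where receptor is present but dim, but it may still miss branches to which little receptor is delivered. An empty dorsal field could then mean either few axons or little hM4Di in them. Those readings have different consequences, because CNO acting at the cell bodies can reduce output in both well-labeled and unlabeled branches. The risk is crediting the accumbens for an effect that also involves dorsal striatum.

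The map should therefore come from a soluble reporter. Include AAV8-hSyn-DIO-EYFP in the same 500 nL injection, which exposes the same nigral and midline cells to both viruses, and check their overlap during your planned midbrain colocalization. Immunostain EYFP in every fourth 40 µm striatal section and have a blinded observer measure the area occupied by fine fibers in each of the four regions, using identical imaging settings. Plot the values for each mouse beside its injection spread, and describe the whole EYFP territory as potentially affected by CNO.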